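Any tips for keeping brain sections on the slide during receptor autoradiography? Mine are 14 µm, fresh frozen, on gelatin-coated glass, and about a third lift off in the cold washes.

My best bet is that the sections need more thorough drying onto the glass. Thaw-mount each one flat, warm the back of the slide with a finger, and dry under cool moving air for 30 to 60 minutes. If your receptor tolerates it, desiccate overnight at 4 °C before storing at −80 °C with desiccant. Let the box reach room temperature before opening it, since condensation undermines adhesion.

If you already dry them well, work through these in order:

1. Change the slides. Gelatin coatings vary, especially on imperfectly cleaned glass. Try fresh positively charged slides such as Superfrost Plus, or dip clean slides twice in 0.5% gelatin with 0.05% chrome alum, drying between coats. The alum matters because it hardens the gelatin.

2. Wash more gently. Lower racks slowly into prefilled baths, without stirring or pouring buffer over the tissue. Keep the final water dip to a second or two, because sections swell at low ionic strength.

3. Improve the initial contact. Folds and trapped air let buffer underneath, so use a fresh blade, cut at around −16 to −20 °C, and keep embedding compound from folding under the tissue.

The quickest test is to mount spare adjacent sections on your current slides and charged slides, giving half of each your usual drying and half the longer treatment. Run about ten sections per condition through the whole protocol without radioligand. Watch when they first loosen, since a long incubation can weaken sections that only float away in the wash.

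If they still lift, try a light fixation, such as 0.1 to 0.2% paraformaldehyde for two minutes, followed by a good rinse. Fixation can alter binding, so compare total and nonspecific signal with unfixed neighboring sections before committing valuable tissue.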